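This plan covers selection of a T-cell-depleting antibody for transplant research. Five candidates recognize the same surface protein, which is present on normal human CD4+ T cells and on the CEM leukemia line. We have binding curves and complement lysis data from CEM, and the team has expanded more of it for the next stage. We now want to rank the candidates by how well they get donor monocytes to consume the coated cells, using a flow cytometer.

Uptake data arise when a monocyte grips an antibody-coated cell, closes its membrane around it and thereby acquires its label. A blank result can thus reflect either a poor antibody or a target that cannot be enclosed. Binding and lysis data cannot separate these possibilities, and neither can uptake of coated beads.

We will consequently rank the candidates on primary CD4+ T cells. CEM cells are bigger than monocytes, which is the likely reason that CEM-derived targets can yield nothing above background where smaller primary cells work. Screening on the expanded line could lead us to discard all five candidates wrongly.

1. Isolate CD4+ T cells by negative selection, verify that each candidate binds, and load them with a stable intracellular dye.
2. Treat 30,000 targets per well for 30 minutes at 37°C, beginning with 0.05–1 µg/mL antibody. Set up isotype-matched irrelevant controls and untreated wells in parallel.
3. Introduce 90,000 monocytes carrying a second dye and allow three hours.
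4. Wash, stain surface CD3 with a reagent that the candidates do not block, and fix.
5. Draw the target-dye gate on monocytes from untreated wells. Treat events with surface CD3 as attached pairs, and inspect some remaining positives by microscopy for whole internalized cells.
6. Calculate specific uptake as the percentage of monocytes containing target dye with the candidate, less the percentage with its irrelevant control.
7. Rank the dose curves within each monocyte donor, then assess agreement between donors.

The amounts and timing are borrowed from work on HIV-infected cells and will be adjusted in a preliminary run. Support for the size explanation is thin, and not every lab finds the same behavior with lines. That run will also test CEM against primary cells with an established depleting antibody. If only the primary cells are ingested, negative CEM results will be treated as uninformative.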